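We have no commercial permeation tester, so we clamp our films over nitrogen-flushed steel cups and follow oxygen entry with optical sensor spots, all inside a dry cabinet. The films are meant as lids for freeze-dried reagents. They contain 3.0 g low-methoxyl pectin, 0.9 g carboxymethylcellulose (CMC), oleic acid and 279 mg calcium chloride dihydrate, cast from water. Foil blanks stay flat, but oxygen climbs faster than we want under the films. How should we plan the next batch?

Your flat blanks point to the film, and the first thing to change is the anion that accompanies the calcium. The chloride salt acidifies the casting liquid to around pH 3.5. This is pectin's pKa, so only half its carboxyl groups are charged and ready to bind calcium. Acetate or propionate raises that share to about nine tenths or more. The films tend to admit less oxygen, probably because they crosslink better, whereas simply increasing calcium invites cracks.

1. Match your present 1.9 mmol of calcium with 354 mg anhydrous calcium propionate, which also discourages mold. Your second choice is 334 mg calcium acetate monohydrate. Prepare a chloride batch on the same day.
2. For each batch, stir the pectin into 50 mL water at 80 °C until dissolved, then add the plasticizer. Blend this at 75 °C with CMC dissolved in 25 mL at 70 °C.
3. Trickle in the salt, dissolved in 25 mL water, under strong stirring. Mix for half an hour at 75 °C and let it reach room temperature.
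4. Confirm that the new mixture reads about pH 4.4–5.0. Near 3.5, much of the pectin would still be uncharged.
5. Cast it, using a blade set to about 1.2 mm if the 1.5–2 times higher viscosity hinders pouring. Allow 18 hours at 40 °C for drying.
6. Run several lids per salt at your storage humidity. Take k as the slope of −ln[(p_air − p)/(p_air − p_initial)] against time, where p is oxygen partial pressure. Permeance is kV/(ART), with cup volume V, exposed area A, gas constant R and absolute temperature T. Multiply by each lid's thickness before comparing salts.

Let those cups decide, since experience elsewhere is mixed. Any improvement will probably be under sixfold, and your reagents will still need separate protection from water vapor.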